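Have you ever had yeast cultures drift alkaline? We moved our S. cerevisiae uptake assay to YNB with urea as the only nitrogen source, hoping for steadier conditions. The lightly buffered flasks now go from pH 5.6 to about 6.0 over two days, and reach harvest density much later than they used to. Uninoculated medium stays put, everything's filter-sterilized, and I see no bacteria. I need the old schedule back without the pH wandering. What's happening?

Urea probably explains both changes. As the sole nitrogen source, it can lengthen the lag, slow growth and nudge pH upward, whereas ammonium assimilation releases protons. With stable blanks and no visible bacteria, that drift isn't alarming.

To recover your schedule, I'd use 2.5 g/L each of ammonium sulfate and urea, still filter-sterilized. Ammonium should restore growth, and the opposing pH effects largely cancel. For pH 5.6, add 11.6 mM Na₂HPO₄ and 4.2 mM citric acid, then adjust. Expect a fall of a few tenths over two days. Five times that buffer gives tighter control at this pH, but would prolong the lag near pH 7.

Citrate binds metals, so if that matters, try 50 to 100 mM MES at pH 5.8 to 6.0, or 50 mM succinate at 5.6. Returning to 5 g/L ammonium sulfate with strong buffer is also reasonable. Strains vary, so check growth, uptake and harvest pH in a pilot.

If you need urea alone, use about 2.3 g/L with the stronger buffer and preculture in that medium to shorten the lag. Its breakdown requires a biotin-dependent enzyme, and YNB contains only 2 µg/L biotin, so try 50 to 100 µg/L. Comparing buffered ammonium, the mixture, urea and urea plus biotin in one run will show what closes the gap. If only the lag is longer, adapted precultures should fix it. If doubling stays slow, increase the inoculum or include ammonium.

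Nitrogen source also changes the expression of many permeases, especially those for amino acids, so avoid pooling uptake results from different media.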